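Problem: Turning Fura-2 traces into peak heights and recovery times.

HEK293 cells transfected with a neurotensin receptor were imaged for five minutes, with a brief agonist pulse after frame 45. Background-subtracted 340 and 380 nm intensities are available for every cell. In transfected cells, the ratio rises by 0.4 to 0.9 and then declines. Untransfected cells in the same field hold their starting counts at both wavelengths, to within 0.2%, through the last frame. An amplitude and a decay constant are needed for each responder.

Subtract a constant resting ratio from each cell and fit its recovery directly.

That would be insufficient if the 340 and 380 nm signals faded at different rates. The resting ratio would then slide during the recording, with a downward slide shrinking peaks and shortening apparent recovery, and an upward slide doing the reverse. Such recordings need an exponential fitted to the pre-stimulus ratio alone, extended forward and divided out.

Here, the untransfected cells received the same light for the same five minutes, and neither signal faded appreciably. Their ratio can have moved by about 0.4% at most. For a resting ratio near 1, that is about a hundredth of the smallest response, so no correction is needed.

1. Confirm that the two channels are aligned, and divide each cell's background-subtracted 340 nm intensity by its 380 nm intensity at every frame.

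2. Average that cell's 45 pre-stimulus ratios. Discard values more than two standard deviations from the mean and average again, so that stray frames do not set the baseline.

3. Subtract this number from the cell's entire trace.

4. Record the peak height A and its time tp.

5. Fit the falling phase with A·exp[−(t − tp)/τ], with time in seconds.

6. Inspect the residuals, because a single exponential only approximates calcium recovery. If a cell settles above its resting level, add a constant to describe the plateau.

7. Report A in ratio units and τ in seconds. For the simple fit, the rate constant is 1/τ and the initial recovery rate is A/τ in ratio units per second.

Treat very long decay times in dim cells with caution, since noise can dominate their tails. If you change the illumination or recording length, look at the untransfected cells again before reusing this procedure.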